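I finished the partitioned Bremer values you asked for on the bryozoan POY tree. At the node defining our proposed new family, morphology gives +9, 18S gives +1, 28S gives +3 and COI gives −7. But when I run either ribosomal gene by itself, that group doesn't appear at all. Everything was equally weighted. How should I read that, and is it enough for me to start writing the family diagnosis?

I'd hold off on the formal diagnosis. The values sum to a Bremer support of 6, but the group depends heavily on morphology, and the molecules together score −3.

A gene can favour a group in combination without recovering it alone, which is called hidden support. However, POY chooses alignment and tree together, so nucleotides can shift to suit morphology even under equal weights. Your small +1 and +3 may therefore not be independent evidence.

I'd check these in order.

- The ribosomal support may depend on POY's optimization. Load positions established by secondary structure as prealigned, optimize only ambiguous regions, and keep non-homologous helices in separate fragments. Recalculate the values, and distrust the ribosomal support if it vanishes. Run 18S and 28S together, then the combined matrix with gap and transversion costs of 1, 2 and 4 in the ambiguous regions. Add jackknifing and a likelihood analysis, both on a fixed alignment built without morphology.
- COI may be saturated, a common problem at family depth. Rerun without third positions. If the conflict fades, saturation is likely. If it persists, check translations and BLAST matches for the taxa that move, looking for pseudogenes or contamination.
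- Morphology may be counting one convergent feature several times. List the characters changing at the node, and rerun without correlated ones, especially those tied to colony form.

If the group survives, has clear synapomorphies and leaves neighbouring families monophyletic, with their type genera sampled, write the diagnosis. Otherwise, describe it as an informal clade. Start the synapomorphy list now, since you'll need it either way.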